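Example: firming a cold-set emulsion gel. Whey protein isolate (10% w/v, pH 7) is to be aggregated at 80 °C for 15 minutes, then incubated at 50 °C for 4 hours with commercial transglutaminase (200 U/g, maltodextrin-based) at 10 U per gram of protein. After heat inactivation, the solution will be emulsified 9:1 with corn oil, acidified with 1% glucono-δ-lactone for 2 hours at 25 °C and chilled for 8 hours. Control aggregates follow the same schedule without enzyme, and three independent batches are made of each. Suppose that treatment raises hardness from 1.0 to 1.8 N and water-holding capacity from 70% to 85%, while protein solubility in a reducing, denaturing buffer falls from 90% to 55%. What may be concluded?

I first ask whether whey is a suitable substrate. Transglutaminase works best on open proteins such as casein, with accessible glutamines and lysines, and native whey globulins are poor targets. Heating at 80 °C for 15 minutes largely unfolds them, however, so that requirement is met.

Could the preparation simply act as filler? At 10 U per gram and 200 U/g, I am adding 50 mg per gram of protein, or about 0.45% of the emulsion beside 9% whey protein. Most is soluble maltodextrin, with very little enzyme protein. I would expect to need several percent to approach an 80% gain in hardness. Nor would so little carrier make protein insoluble in a buffer that disrupts both disulfides and noncovalent contacts. A heat-inactivated enzyme control would probably resemble the existing control.

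I would conclude that transglutaminase treatment makes this gel 80% harder and raises its water-holding capacity by 15 percentage points. With the heating schedules matched, the rise in insoluble protein from 10% to 45% is good evidence of additional non-disulfide covalent cross-links. These are most likely glutamine–lysine isopeptide bonds that strengthen the network, although solubility alone does not identify the bond.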